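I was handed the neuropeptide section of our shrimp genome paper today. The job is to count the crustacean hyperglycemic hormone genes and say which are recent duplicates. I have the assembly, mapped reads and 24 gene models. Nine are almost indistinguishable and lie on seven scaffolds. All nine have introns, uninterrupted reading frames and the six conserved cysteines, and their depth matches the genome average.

I am tempted to write down nine recent paralogs, but what was actually copied? Normal depth argues against spare haplotypes. It would also fit one hormone-like gene inside a large endogenous DNA virus present nine times, and so would the introns and cysteines. Nobody knows how common that is, so I need to look.

The flanks come first. I will align them with each other and with known nimavirus and repeat sequences. If the neighboring genes repeat too, I will collect BLASTN matches and walk a consensus outward to both termini, aiming for three loci at every position. That could take hundreds of kilobases. Protein and profile searches should then reveal any viral polymerase, capsid or envelope genes.

Next I will map the unit back and divide nonoverlapping matched length by its length. Nine complete copies should leave about eighteen junctions with host DNA. Even if the numbers agree, I must place each gene inside the element.

My table will separate virus-borne, unresolved and host copies. Only the last group goes on to allele checks and duplication counts.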